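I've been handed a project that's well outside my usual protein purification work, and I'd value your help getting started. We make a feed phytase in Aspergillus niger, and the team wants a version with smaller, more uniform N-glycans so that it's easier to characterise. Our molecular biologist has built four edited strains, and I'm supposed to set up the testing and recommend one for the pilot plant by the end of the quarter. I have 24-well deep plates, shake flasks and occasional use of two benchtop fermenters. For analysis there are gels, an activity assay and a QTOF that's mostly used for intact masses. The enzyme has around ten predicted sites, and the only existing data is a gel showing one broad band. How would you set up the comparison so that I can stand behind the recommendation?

I'd compare all four strains with the parent in shake flasks, then confirm the best two in the fermenters. Deep wells are less useful here because Aspergillus grows unevenly in them.

1. Agree the pass criteria first. Reasonable starting points are 80% of glycans in the target size range, 90% of parental activity per litre, and no meaningful loss of stability.

2. In weeks 1 to 3, book the fermenters and establish your methods on parent enzyme. Run a gel before and after Endo H and PNGase F. Collapse to a sharp band confirms that N-glycans cause the spread, while a remaining smear suggests O-glycans, clipping or incomplete digestion.

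3. In weeks 4 to 7, grow three flasks per strain on two occasions. Try 50 mL of production-like medium in 250 mL flasks, with a million spores per mL, at 30 °C and 200 rpm. Sample on days 3 and 5 for activity, pH and biomass. Check beforehand that the parent makes its larger glycans in this medium, or a useful edit could look ineffective. Minimal medium can leave them undetectable in A. fumigatus, though A. niger may differ.

4. Purify every sample identically, pooling the whole peak so you don't select glycoforms. Make released N-glycans your main readout, using PNGase F, procainamide labelling and HILIC on the QTOF, with RNase B as a control. Outsource this if setup takes over two weeks. Intact spectra may be unresolvable with ten sites, but after Endo H they show how many are occupied.

5. Measure specific activity, pH profile, pepsin resistance and survival after a heat challenge that halves the parent's activity. Smaller glycans can cost stability, which matters for pelleting.

6. In weeks 8 to 11, run each finalist beside the parent, then repeat the winner with vessels swapped. Recheck glycans and stability, since both can shift with culture conditions.

Recommend the most uniform strain that passes every criterion, showing individual replicates and naming a runner-up. If none passes, keep the parent and use Endo H for characterisation. Freeze plenty of aliquots of one parent batch now, so that every assay shares a reference.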